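A plant biologist naturally assumes that a glowing root cell has switched on its reporter gene. But some mCherry protein, though meant to stay in an internal compartment, remains free and passes into adjoining cells. They glow without having to make any.

A microscopist similarly assumes that an RNA spot marks its gene. Yet in fetal muscle, H19 RNA often sits far from both copies, perhaps having moved after transcription. Each observer has treated a product's address as its birthplace.

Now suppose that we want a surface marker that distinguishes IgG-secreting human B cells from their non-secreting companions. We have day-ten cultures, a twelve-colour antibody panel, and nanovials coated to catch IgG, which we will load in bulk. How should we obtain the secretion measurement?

Notice that makers and non-makers will be close together while the product is free to move. That enlarges the apparent set of makers. Our secretors are the expressing root cells, or the gene, and their neighbours' nanovials are the halo, or the distant spot. An excellent marker would appear to miss many secretors, and we might reject it.

The botanist can switch to a reporter that stays put, but our protein has to leave the cell. So we intercept it during loading, which chilling alone doesn't achieve. Put about 25 µg/mL unconjugated soluble anti-IgG in with the cells first. Load on ice, wash the blocker away, and only then warm them. Stop after about 30 minutes, before saturation makes moderate secretors resemble strong ones.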